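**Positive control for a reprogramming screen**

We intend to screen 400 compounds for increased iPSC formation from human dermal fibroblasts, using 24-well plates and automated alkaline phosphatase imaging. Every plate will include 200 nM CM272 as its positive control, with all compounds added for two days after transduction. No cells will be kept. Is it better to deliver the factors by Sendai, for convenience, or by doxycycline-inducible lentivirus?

**Accepted answer**

Your control has to work through whichever delivery system you pick, and one of them is a replicating guest in the cell. Compounds that make the host less tolerant of such a guest can score as strong inhibitors, however much they favour the process you care about.

CM272 induces antiviral genes in fibroblasts, while Sendai has to keep replicating its RNA to provide the factors. Your positive control could become the worst well on every plate. You might reject sound plates, and you could also miss library compounds that help reprogramming but trigger the same genes.

Use the lentivirus, since integration doesn't matter in cells you will discard. With it, CM272 gives about three times as many colonies without increasing transgene expression. After Sendai it can give none, probably because of the type I interferon response, though that link is unproven. More control replicates are unlikely to recover a signal.

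Transduce first, apply the compounds for the 48 hours directly before doxycycline, and score colonies per cell seeded against vehicle at about day 30. If the screen has to use Sendai, replace CM272 with a control that you have validated with that vector.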